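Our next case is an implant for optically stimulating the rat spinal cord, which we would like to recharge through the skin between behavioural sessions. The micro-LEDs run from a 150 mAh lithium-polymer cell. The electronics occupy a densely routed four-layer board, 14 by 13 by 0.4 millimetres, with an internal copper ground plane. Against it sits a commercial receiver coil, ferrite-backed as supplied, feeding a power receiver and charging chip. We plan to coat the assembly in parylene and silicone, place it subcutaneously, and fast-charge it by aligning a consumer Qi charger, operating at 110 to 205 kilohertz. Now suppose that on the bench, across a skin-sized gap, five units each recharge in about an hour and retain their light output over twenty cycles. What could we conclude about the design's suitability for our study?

A Qi charger transfers power through an alternating magnetic field, which also drives eddy currents in nearby metal. Ferrite shields what lies directly behind it, but a consumer transmitter coil is much wider than our board, so flux can reach the ground plane's edges and the cell's foil pouch. The coil, rectifier and charging chip add their own heat.

Could this be enough to matter? A one-hour charge delivers roughly 0.6 watts to the cell, and we might lose another few tenths of a watt within the implant. In so small a package, that could warm adjacent tissue by roughly several degrees, or more with strong eddy heating, against a usual limit of about 2°C. Our units could survive twenty cycles at temperatures that would injure a rat.

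We could therefore conclude that charging works, but not that the design is suitable for implantation. We would first record surface and cell temperatures throughout charging in a 37°C tissue phantom, including with the charger misaligned, and expect to need slower charging, wider shielding or a smaller transmitter.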